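Chromosomes in an Arabidopsis repair mutant can look whole at the first meiotic division and fall to pieces at the second. Until then, cohesion probably holds the broken parts against their sister copies, so early scoring exaggerates repair.

Drug-treated Leishmania parasites can exclude a death stain yet fail to regrow, and staining can even rank lines backwards, for unknown reasons. In both cases, looking intact asks less of a cell than completing division.

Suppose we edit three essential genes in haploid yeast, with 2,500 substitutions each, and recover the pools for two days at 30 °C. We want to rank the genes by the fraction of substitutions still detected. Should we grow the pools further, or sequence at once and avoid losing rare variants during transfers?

Detection is another undemanding test, since a cell can supply DNA, as a parasite can exclude dye, without a future of divisions. In E. coli, defective variants outlast recovery and vanish at gene-specific rates, inflating tolerance unevenly. Suspect this in yeast too, and grow the pools further, letting a time course settle whether it happens and for how long.

1. Sequence after recovery, then expand overnight to give generation zero.
2. Passage three cultures, transferring about 1,000 edited cells per variant to protect rare ones.
3. Sequence at 5, 10 and 15 generations, at comparable depth.
4. Rank the genes at one shared point where losses have levelled off in all three, extending growth if necessary.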